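Interferon screens are designed to find compounds that trigger antiviral defences. In glioblastoma cultures, however, platelet lysate in the medium triggers those defences by itself. The resting control is never at rest, which probably makes real hits look small.

Iron-uptake tests ask whether a carrier molecule helps bacteria grow. Casamino acids, a common nutrient supplement, can bring in iron unaided, so the controls thrive and a good carrier seems useless. Each medium has already done what the experimenter meant to control.

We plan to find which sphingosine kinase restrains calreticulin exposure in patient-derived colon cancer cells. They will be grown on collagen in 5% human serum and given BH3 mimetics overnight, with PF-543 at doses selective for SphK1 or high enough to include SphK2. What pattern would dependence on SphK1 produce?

Human serum is the generous supplement here, containing the enzymes' product, sphingosine-1-phosphate. Selective doses may therefore do little, falsely implicating SphK2. Such masking probably occurs in DLD-1 cells, but needs checking in these.

Do not assign the isoform from a micromolar requirement in whole serum.

1. Rinse the cells a day after plating, and treat in 5% delipidated serum beside whole serum from the same lot.
2. Find a submaximal BH3-mimetic dose for each.
3. Titrate PF-543 around 100 nM, including 5 µM as a nonselective dose.
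4. Compare with stimulus alone within each medium. If lipids were hiding SphK1's role, nanomolar enhancement should emerge in the delipidated wells.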